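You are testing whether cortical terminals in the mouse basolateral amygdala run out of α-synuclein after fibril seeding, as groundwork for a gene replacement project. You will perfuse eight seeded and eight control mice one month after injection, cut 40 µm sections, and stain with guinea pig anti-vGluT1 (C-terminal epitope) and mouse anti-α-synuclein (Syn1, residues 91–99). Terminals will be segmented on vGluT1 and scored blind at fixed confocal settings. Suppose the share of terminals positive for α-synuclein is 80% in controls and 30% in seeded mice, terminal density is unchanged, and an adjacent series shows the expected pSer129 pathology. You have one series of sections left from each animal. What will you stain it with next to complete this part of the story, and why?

A fall from 80% to 30% means that about five in eight normally positive terminals have lost their Syn1 signal. Unchanged density argues against terminal loss, and segmenting on vGluT1 keeps the denominator independent of synuclein. Blind scoring at fixed settings makes observer drift unlikely, and poor penetration of 40 µm sections should affect both groups similarly.

So where could the protein have gone? A bouton probably holds a few thousand synuclein molecules. A fibril packs about two molecules every half nanometre, or four thousand per micrometre, so a terminal's entire supply could fit into a few short fibrils without leaving the terminal. Replacement takes days, while seeded growth could plausibly capture monomer as fast as it arrives. A month is enough either to drain terminals into axonal inclusions or to convert their contents in place.

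That matters because residues 91–99 lie at the edge of the packed fibril core, where Syn1 may bind poorly in fixed tissue. An empty terminal and one containing aggregated protein could both score negative, yet adding more synuclein might replenish the first and feed aggregation in the second.

Repeating pSer129 staining is tempting, but the adjacent series already establishes pathology, and that marker would miss unphosphorylated aggregates. I need an epitope that stays exposed in both forms. The flexible tail offers one, and choosing a site upstream of Ser129 reduces the risk from phosphorylation and distal clipping.

I would stain the last series with vGluT1, Syn1 and a rabbit antibody to mouse α-synuclein around residues 105–120, then measure both synuclein signals in the same terminals. My one check would be that the new antibody lights up inclusions in the seeded sections. Loss of both signals would support real depletion, while retained tail signal in Syn1-negative terminals would point to masking. I am fairly confident this is the best use of the tissue, but much less sure which result will appear.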